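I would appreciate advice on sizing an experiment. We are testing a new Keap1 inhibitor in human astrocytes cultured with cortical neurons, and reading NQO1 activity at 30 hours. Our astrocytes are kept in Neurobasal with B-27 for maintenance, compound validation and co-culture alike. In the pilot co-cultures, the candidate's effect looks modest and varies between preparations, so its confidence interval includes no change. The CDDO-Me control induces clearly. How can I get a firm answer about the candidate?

Most people would add independent replicates, and here that is the right move. It would be futile if the astrocytes had been transferred into an Advanced DMEM/F12-based neuronal medium that lifted basal Nrf2 activity to its ceiling, because Keap1-directed compounds could then all read about the same as vehicle. Your cells stay in Neurobasal with B-27 throughout, and your positive control shows that they have room to respond. You have no reason to compare media.

Decide on the smallest induction worth pursuing. For each pilot preparation, average the technical wells and take the log of the candidate-to-vehicle ratio. Use the standard deviation of those log ratios in a power calculation for a paired design, with the log of your chosen induction as the effect size. Allow some margin, since a pilot estimates variance poorly.

Run that number of fresh preparations, keeping vehicle and CDDO-Me on every plate and all readings within the linear range. Report the geometric mean fold change with its confidence interval, and judge it against the threshold you chose.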